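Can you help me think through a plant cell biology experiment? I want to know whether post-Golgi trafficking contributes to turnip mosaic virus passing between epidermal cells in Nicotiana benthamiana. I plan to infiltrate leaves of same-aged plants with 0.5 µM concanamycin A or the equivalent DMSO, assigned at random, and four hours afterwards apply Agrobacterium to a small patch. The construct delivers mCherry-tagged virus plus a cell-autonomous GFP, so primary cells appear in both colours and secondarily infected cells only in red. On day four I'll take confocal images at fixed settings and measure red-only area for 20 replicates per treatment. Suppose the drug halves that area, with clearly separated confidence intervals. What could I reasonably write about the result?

Let's imagine that our conclusion proved wrong even though the DMSO leaves behaved perfectly, and work backwards. Red-only area depends on establishing primary infections, making virus and passing it on, so where else could we have lost half?

One possibility is that concanamycin A reduced replication or protein production, leaving less virus to move and fewer cells above our detection threshold. The vehicle comparison alone wouldn't reveal that. However, the drug inhibits the V-ATPase, disrupting the trans-Golgi network, whereas this virus builds its replication vesicles from the endoplasmic reticulum, upstream of that block. Indirect suppression is possible, but a loss sufficient to halve spread should probably show as dimmer or sicker primary cells. Our fixed-setting images already let us compare their red intensity, provided it is unsaturated. Likewise, the number and brightness of green cells would expose poorer T-DNA delivery. I would check both, without expecting either to explain the whole effect.

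The step our images can't distinguish is which acidic compartment matters. The V-ATPase also acidifies the vacuole, so the drug affects vacuolar degradation as well as secretion. That limits how precisely we can name the route. Still, disrupted post-Golgi traffic is a direct, established consequence at this sort of dose, and it is a plausible way to impair delivery of components needed at plasmodesmata. We are only asking whether it contributes.

With comparable primary cells, we could reasonably write: "Concanamycin A pretreatment reduced the area of secondary infection by about 50% at four days, supporting a contribution of post-Golgi trafficking to cell-to-cell movement of turnip mosaic virus." We should report the primary-cell measurements alongside it. Claiming that the pathway is essential, or that the virus itself travels in post-Golgi carriers, would need further evidence, such as genetic disruption and localisation.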